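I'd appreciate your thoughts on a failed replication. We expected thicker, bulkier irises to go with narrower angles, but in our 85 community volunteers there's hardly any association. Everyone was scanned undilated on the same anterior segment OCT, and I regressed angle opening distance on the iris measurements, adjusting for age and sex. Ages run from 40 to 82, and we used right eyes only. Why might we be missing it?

My best bet is that variation in lens position and pupil size is masking a modest iris effect.

- Add lens vault or chamber depth, plus pupil diameter, since these strongly influence angle width. Exclude pseudophakic eyes and previous iridotomies.
- Test peripheral thickness, at 750 µm from the spur, on its own. Total volume is a poor proxy for angle crowding, and correlated iris measures entered together can obscure each other.
- Check how many narrow angles you have. Community volunteers may mostly have open angles, where thickness matters less.

Then see whether your confidence interval excludes the published effect. With 85 people, you have about 80% power for a correlation of 0.3, so this may simply be inconclusive. For another attempt, scan in darkness and recruit more shallow chambers.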